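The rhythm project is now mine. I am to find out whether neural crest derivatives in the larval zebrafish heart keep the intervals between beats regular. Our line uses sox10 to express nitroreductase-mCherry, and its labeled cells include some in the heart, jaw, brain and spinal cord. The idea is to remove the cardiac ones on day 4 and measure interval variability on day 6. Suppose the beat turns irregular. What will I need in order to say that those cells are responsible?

I need cell loss confined well enough to interpret. Metronidazole kills cells that carry nitroreductase, and in a bath only the promoter decides which cells are at risk. An irregular beat could then reflect damage to the central nervous system (CNS).

In gfap-driven zebrafish larvae, delivering the drug through the caudal vein ablates heart cells while retinal signal holds steady. That retinal finding comes from sparse fluorescence measurements, possibly in fish already picked for sparing, and it does not establish protection of the brain or cord. My driver is different, so I'll treat those tissues as vulnerable and choose the route by comparison.

1. I'll prepare 10 mM metronidazole as my starting injection solution and wrap the tube in foil.
2. On day 4, I'll split siblings among caudal vein drug injection, DMSO vehicle injection and three bath concentrations. A weak bath belongs in the comparison because it might do as well as the needle.
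3. I'll code the fish and score heart, retina, brain and spinal cord, adding the jaw because it is labeled too. Every fish counts at this stage, since discarding damaged ones would make any route look selective. An unlabeled tissue can't vouch for a labeled one, so brain and cord will carry the most weight.
4. I'll compare routes at the same degree of cardiac loss and take the simplest that leaves the CNS intact. If sparing differs between fish, I'll screen each experimental animal. If neither route spares it, I'll do the ablations by laser.
5. I'll measure beat intervals on day 6 against matching vehicle controls.
6. In separate, drug-free larvae, I'll laser the labeled heart cells on day 5, hitting unlabeled cardiac sites in controls. The same irregularity a day later would show that it needs neither drug toxicity nor CNS ablation.

I'll give the first clutch to the route comparison and book the laser for the second.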